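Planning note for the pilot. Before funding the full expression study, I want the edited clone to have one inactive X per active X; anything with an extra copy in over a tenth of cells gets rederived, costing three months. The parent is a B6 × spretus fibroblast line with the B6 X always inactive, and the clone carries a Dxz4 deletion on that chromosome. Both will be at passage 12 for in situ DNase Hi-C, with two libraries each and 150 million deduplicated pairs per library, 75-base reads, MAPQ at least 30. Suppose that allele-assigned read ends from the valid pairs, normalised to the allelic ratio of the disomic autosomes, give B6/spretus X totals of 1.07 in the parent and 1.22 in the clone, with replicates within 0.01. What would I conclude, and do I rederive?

Read as copy number, 1.22 divided by 1.07 is 1.14, suggesting an extra B6 X in about 14% of cells, or 22% if the true baseline is 1.00. Either would cross the threshold, provided each chromosome copy yields reads equally well in both lines.

Sampling noise cannot explain the difference at this depth and replicate agreement. Mapping bias toward B6 is reduced by autosomal normalisation, and any X-specific remainder should be shared by parent and clone. Passage is matched, and the deletion removes too little sequence to matter. Loss of the spretus X is unlikely in diploid cells, which would be left without an active X.

However, DNase meets fixed chromatin, and a chromosome contributes valid pairs only insofar as it is cut, ligated and retained by the filters. Those steps depend on accessibility and folding. Dxz4 forms the hinge between the two superdomains of the inactive X, so deleting it reorganises precisely the chromosome being counted. A more accessible or differently folded B6 X could yield more valid pairs without gaining a copy, and neither the autosomes nor the unedited parent would correct for that. Replicates would reproduce the bias faithfully. Whether it could amount to 14% is unknown, but only a few percentage points separate the lower estimate from the cutoff. A real gain also remains credible, since cloned fibroblasts tolerate an extra inactive X well.

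The confident conclusion is that the B6 X is overrepresented in the libraries, while the fraction of cells with an extra copy remains undetermined. Rederivation should wait for a direct count, which takes days: X DNA FISH with an autosomal ploidy control and Xist RNA FISH, on about 500 passage 12 nuclei per line. The clone should be rederived only if more than a tenth carry an extra inactive X.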